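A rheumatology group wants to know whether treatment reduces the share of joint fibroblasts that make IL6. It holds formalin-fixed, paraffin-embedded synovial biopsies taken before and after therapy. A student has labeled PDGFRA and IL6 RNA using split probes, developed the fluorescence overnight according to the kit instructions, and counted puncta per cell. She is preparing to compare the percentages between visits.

**What should she establish before comparing percentages?**

She needs to know how many cells score positive without probes. Her stain, hybridization chain reaction, can amplify nonspecifically overnight at the default 60 nM per hairpin. Stray puncta could miscall both fibroblast identity and IL6 status, distorting the treatment effect. Omitting hairpins from another section reveals the contribution of autofluorescence.

**If that background appears, how should she change the staining?**

She should cut each hairpin tenfold, to 6 nM, while retaining the 12 to 16 hour incubation. That requires 0.2 µL of each 3 µM stock per 100 µL, scaled up for pipetting. Simply ending amplification sooner would sacrifice the brightness that paraffin sections demand.

**How can she tell whether the new condition is suitable?**

Its benefit is reported by a single laboratory and is unquantified. She should stain serial sections at 6, 20 and 60 nM, each beside a no-probe control, and select the lowest that retains known positive cells. She then applies it to both visits, verifying her count thresholds against the images.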